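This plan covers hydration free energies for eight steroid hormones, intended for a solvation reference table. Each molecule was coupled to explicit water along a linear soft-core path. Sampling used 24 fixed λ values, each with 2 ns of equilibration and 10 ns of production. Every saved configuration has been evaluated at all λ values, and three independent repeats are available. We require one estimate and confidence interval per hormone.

Solutes this large can cause trouble when inserted within picoseconds, because water cannot leave the growing cavity in time and its late expulsion dissipates work. Enveloping distribution sampling with negative s and a moving offset addresses that lag. Here, λ was held fixed and the water had nanoseconds to settle before sampling began. There is no switching schedule for it to fall behind, so we will retain the existing path and use the standard equilibrium analysis.

1. We will discard the equilibration periods, inspect the remaining energies for drift, and subsample according to their correlation times.
2. We will apply the multistate Bennett acceptance ratio across all 24 states, reporting the coupled free energy minus the decoupled free energy.
3. We will examine overlap between neighboring windows and add intermediate windows wherever it is weak.
4. We will compare the first and second halves of production, extending runs that disagree beyond their uncertainty.

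The table will list each hormone's mean across the three repeats, with a 95% confidence interval based on their spread.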